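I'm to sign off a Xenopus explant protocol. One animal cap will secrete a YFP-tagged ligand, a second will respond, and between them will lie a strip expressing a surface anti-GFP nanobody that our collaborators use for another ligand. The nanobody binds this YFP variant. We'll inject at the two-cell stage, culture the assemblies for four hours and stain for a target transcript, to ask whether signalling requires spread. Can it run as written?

The first question anyone would ask is whether the nanobody recognises YFP, and we know that it does.

Still, we're stepping from recognition of a label to capture of a new labelled protein in living tissue. That step sometimes fails, and a readout taken only downstream can't distinguish a barrier that caught nothing from one that the signal bypassed.

If our strip lets the ligand through, staining will persist, and we may decide that a relay carries the message. I can only suspect this in frogs. My reason is the worm FGF EGL-17::YPET, which escapes visible capture by a muscle Morphotrap that holds Wnt, despite a compatible tag. No explanation is known.

I'll approve the protocol once it includes live imaging of assemblies with and without the nanobody. A working trap should brighten the strip and reduce ligand in responding cells at matched distances. Otherwise, I'll test the ligand's own receptor isoform in the strip, bearing in mind that it could signal there. Muscle EGL-15(5A) provides such a sink for EGL-17, yet displaces only about half the target cells. Persistent staining could likewise reflect leftover ligand, so I'll quantify depletion before interpreting it.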